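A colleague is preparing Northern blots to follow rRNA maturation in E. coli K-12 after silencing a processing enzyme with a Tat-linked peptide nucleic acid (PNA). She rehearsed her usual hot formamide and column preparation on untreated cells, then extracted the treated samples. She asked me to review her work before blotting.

Her rehearsal omitted the ingredient that matters. In Salmonella, Tat-PNA combined with hot formamide strongly displaces 23S and 16S bands despite column purification, which could pass for altered maturation. Free Tat and 5 μM KFF or RXR conjugates give no such warning.

Whether E. coli behaves likewise is unknown. She should divide cultures treated with each complete conjugate, scrambled included, between formamide and gentle lysozyme lysis (0.5 mg/mL in TE, 5 minutes, room temperature), keeping the columns identical. If only lysozyme gives bands aligned with untreated RNA, she should adopt it before blotting.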